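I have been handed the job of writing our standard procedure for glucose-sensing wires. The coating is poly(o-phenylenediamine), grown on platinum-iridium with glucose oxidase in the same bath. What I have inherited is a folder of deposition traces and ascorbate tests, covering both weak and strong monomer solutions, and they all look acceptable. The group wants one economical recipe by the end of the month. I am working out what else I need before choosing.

A quick decision from this folder would pass the weakest solution as equally good, and could leave us with well-sealed wires that hardly sense glucose. Barrier tests cannot see missing enzyme, and current decay is no guide to barrier quality. Going from 300 down to 10 mM monomer can leave only about a fiftieth of the sensitivity, even though the enzyme-to-monomer ratio rises. Relative interference would grow correspondingly.

So my reference bath will contain 300 mM monomer, with deposition at +0.7 V against saturated calomel for 15 minutes. I will find the savings in the enzyme, because at that monomer level I expect 1 mg/mL to match 5 mg/mL. I will also try plain distilled water in place of saline. It seals over minutes instead of seconds, but may reduce interference. Only then will I step the monomer down, always keeping full-strength controls.

For each bath I need several wires and these measurements.

First, I need a glucose curve approaching saturation, fitted to J = Jmax/(1 + KM/[glucose]), where J is current density. Jmax/KM estimates sensitivity. I will read low Jmax as a sign of little active enzyme and high KM as hindered access.

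Second, I need the glucose slope over the same wire's hydrogen peroxide slope, hoping for about 2%. That separates poor enzyme activity from poor detection.

Third, I need coated over bare ascorbate current, which should be 0.1–0.3% at 1 mM. I will include lower concentrations because the response is nonlinear and the ranking may flip.

Finally, I will divide ascorbate current by glucose current, at 1 mM each, and the lowest value wins.

Laboratories disagree about the monomer trend, so my own dilution series must confirm it in our setup. I cannot promise a minimum concentration or a shelf life, since neither is established.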